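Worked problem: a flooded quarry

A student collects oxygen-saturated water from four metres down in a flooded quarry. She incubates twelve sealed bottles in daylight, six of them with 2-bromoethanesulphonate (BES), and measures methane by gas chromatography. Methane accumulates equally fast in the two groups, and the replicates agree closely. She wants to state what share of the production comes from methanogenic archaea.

BES can itself increase methane production in oxygenated lake water, sometimes many-fold, with no detectable methanogen activity. Her subtraction therefore gives inhibited methanogenesis minus stimulated production. In principle these can cancel, so equal rates set no upper limit on the archaeal share, however well the inhibitor works.

She should measure genes and transcripts of the methanogen marker mcrA at the beginning and end of incubation, particularly in untreated bottles. Their absence in a sufficiently sensitive assay supports a small share. Lacking such evidence, she should report only the net effect of BES.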